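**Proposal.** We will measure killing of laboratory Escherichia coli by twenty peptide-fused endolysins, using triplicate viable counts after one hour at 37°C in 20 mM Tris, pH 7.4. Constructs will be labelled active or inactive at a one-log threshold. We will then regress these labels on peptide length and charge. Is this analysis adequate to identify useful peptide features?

**Review.** The labels come from applying one protocol to diverse material, which marks down whatever needs different conditions. In mapping accessible DNA, the reaction temperature suited to unfixed nuclei similarly understates the promoter signal obtainable from fixed ones. Your regression could learn which peptides suit Tris, and dismiss useful ones.

Against Salmonella, a fusion can appear inactive in your buffer yet kill in HEPES at the same pH, or in slightly more alkaline Tris. This is unexplained, and needs checking in E. coli. Before assigning labels, cross Tris and HEPES with pH 7.4 and 8.0, counting at 0, 1, 3, 6 and 12 hours against matched controls. Label rescued constructs conditionally active.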